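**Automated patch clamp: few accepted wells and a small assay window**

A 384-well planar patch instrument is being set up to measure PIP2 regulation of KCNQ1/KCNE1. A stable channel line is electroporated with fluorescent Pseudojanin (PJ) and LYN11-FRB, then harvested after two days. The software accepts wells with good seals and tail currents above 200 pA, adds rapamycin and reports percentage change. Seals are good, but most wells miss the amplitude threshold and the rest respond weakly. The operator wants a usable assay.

**Probable cause**

PJ does not wait for rapamycin to start working. Expressed with its anchor, it can suppress this current almost completely before the plate is loaded. Percentage change overlooks that loss, and the amplitude filter rejects the cells that show it best. Not every laboratory sees this, so confirm it in your line. The deciding test is untreated current density compared with a phosphatase-dead control.

**Procedure**

1. Prepare channel-only cells, dead PJ plus anchor, PJ plus anchor, and PJ alone. To separate PIP2 from PI4P effects, include the 5-phosphatase-only and 4-phosphatase-only variants, each with anchor.
2. Sort transfected cells by fluorescence before loading. **Turn off the minimum-current filter**, but retain seal and access criteria.
3. Record all groups in single-hole wells without rapamycin, at a fixed time after gaining access, such as two minutes. Obtain 10–25 cells each.
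4. Divide end-of-pulse and peak tail currents by capacitance. At every voltage, calculate **basal inhibition = 1 − (mean test density / mean dead-control density)**.
5. Compare the dead control and PJ alone with channel-only cells. Estimate the anchor's contribution from PJ with and without it.
6. If baselines match, dispense rapamycin and compare after/before ratios with time-matched dead-control wells. If they are reduced, report the reduction and label any rapamycin effect as applying to surviving current only.
7. If too little remains for an acute assay, consider a voltage-sensitive phosphatase. Lower or shorter PJ expression might help, but repeat the baseline comparison.
8. Measure surface and total channel protein to tell silent channels from absent ones, with an export blocker as a positive control.

**Cautions**

A PIP2 reporter such as Tubby can stay on the membrane while current is already suppressed, so imaging cannot replace step 4. Nor can a different channel, since Kir2.1 and hERG baselines can remain normal. Basal inhibition is indirect evidence of lipid depletion, and it suggests low apparent PIP2 affinity without measuring it.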